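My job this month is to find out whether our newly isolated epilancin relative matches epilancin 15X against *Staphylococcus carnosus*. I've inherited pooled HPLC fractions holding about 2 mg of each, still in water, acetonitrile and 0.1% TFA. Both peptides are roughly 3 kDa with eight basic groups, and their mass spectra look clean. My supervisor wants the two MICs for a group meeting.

With so many basic groups, both will dry as trifluoroacetate salts. That form makes 15X seem considerably weaker, although micromolar trifluoroacetate shouldn't itself alter growth. I need chloride salts before comparing anything.

I'll dilute the fractions with water so they freeze properly, lyophilize, and set a little of each aside. The rest goes into 2 mM HCl, into liquid nitrogen, and onto the lyophilizer overnight, at least three times over and identically for both. One equivalent in mL is µmol × basic groups ÷ 2, or about 2.7 mL here, so 6 mL per round provides roughly two. Much stronger acid could harm the dehydroamino acids.

After those four or five days, I can add sterile water, measure concentrations, and recheck the masses. I'll test twofold steps from 20 to 0.01 µM in brain-heart infusion (10⁵ CFU/mL, 37 °C, 18 hours), expecting 15X near 0.16 µM.

The benefit is unproven for our relative, so its reserved salt gets replicate wells at matching molarities. If the relative looks poor, I'll check removal by fluorine NMR before blaming its structure.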